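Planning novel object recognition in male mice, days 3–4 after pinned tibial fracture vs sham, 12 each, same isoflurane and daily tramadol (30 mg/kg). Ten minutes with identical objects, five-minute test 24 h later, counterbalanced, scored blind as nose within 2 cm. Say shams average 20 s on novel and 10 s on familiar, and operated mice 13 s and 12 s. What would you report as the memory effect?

I start from the fact that object recognition was developed in healthy rodents that move freely and investigate spontaneously. It relies on an animal sampling the objects enough to learn them, then being able to reach both at test. A mouse three or four days after a tibial fracture might fall short on either count.

Do these mice? They explore for 25 s against 30 s in shams, only about 17% less and ample for expressing a preference. If lameness simply scaled exploration down, I would expect about 16.7 s on the novel object and 8.3 s on the familiar one, leaving the ratio unchanged. Instead, time on the familiar object rises to 12 s. With positions counterbalanced, reluctance to walk does not readily explain that redistribution. Poor sampling during training could weaken learning, but mice that explore for 25 s in five minutes are unlikely to have neglected the objects for ten minutes the previous day. Isoflurane and tramadol could affect memory too, but both groups receive them and the shams discriminate well.

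I would report a discrimination index, novel minus familiar divided by total time, of about 0.33 in shams and 0.04 after surgery, a reduction of 0.29. Equivalently, novel preference falls from 67% to 52%, close to chance. I would calculate the final indices per mouse, give total exploration alongside, and read this as impaired 24-hour recognition memory after fracture surgery.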